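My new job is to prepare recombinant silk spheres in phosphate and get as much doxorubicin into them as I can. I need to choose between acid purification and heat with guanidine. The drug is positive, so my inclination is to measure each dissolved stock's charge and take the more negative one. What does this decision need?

I need to think about the particles, since they do the binding. Acid-purified silk looks less negative in solution, yet its spheres are roughly twice as negative and take up about 70% more doxorubicin from water. That is established for a single MS2(9x) batch, so I should confirm mine.

I will calculate loading as the drop in supernatant concentration times volume, divided by sphere mass. Stray nucleic acid could inflate that figure, which makes A260/A280 my first measurement. I will begin with acid stock and judge it by its finished spheres.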